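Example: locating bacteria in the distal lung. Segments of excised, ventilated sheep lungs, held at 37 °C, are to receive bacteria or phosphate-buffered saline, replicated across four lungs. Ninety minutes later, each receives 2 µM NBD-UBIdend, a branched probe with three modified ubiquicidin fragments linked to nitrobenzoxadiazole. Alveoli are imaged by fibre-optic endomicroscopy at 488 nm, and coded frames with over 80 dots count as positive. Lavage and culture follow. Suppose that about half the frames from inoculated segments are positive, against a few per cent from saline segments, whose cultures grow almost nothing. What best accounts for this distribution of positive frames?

I first ask what else could make dots at 488 nm. Elastin autofluoresces, but as strands, while cells, probe aggregates or probe in surfactant could look punctate. Those sources should also be present in saline segments, where only a few per cent of frames pass the threshold.

Could inoculation itself create host-derived dots? Inflammatory cells or debris would have to supply over 80 per frame in half the frames. I find that unlikely after ninety minutes in an excised lung with little scope for recruiting leukocytes, especially as whole cells are much larger than bacteria.

Then I wonder whether the negative half signals probe failure. Branching should improve avidity, the modifications should help stability, and NBD brightens in membranes. More simply, instilled fluid spreads unevenly and the fibre samples a tiny field, so even good labelling would leave many frames below 80 dots.

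My reading is that the probe is labelling bacteria in the inoculated segments, with patchy deposition and thresholding explaining why only about half the frames score positive. The rare saline positives are most likely background specks, consistent with the nearly sterile cultures. The one-half figure describes the fields sampled and does not mean that half the bacteria were detected.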